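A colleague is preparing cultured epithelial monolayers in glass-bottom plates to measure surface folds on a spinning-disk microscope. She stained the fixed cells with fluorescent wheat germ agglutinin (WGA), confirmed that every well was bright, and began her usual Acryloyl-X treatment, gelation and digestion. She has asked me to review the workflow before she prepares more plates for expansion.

Expanded images come only from label that remains attached to the gel. Acryloyl-X attaches through lysines, and WGA has few, so neither bright wells nor experience with antibodies guarantees a signal. Her next plates should receive biotinylated WGA and then, after washing but before gelation, acrylamide-modified streptavidin, which copolymerizes and preserves the surface pattern. Following digestion and protease removal, she should add a biotin-coupled fluorophore, wash and expand. Findings elsewhere are mixed, so she should confirm the benefit in a few wells against her current stain and a lectin-free control.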